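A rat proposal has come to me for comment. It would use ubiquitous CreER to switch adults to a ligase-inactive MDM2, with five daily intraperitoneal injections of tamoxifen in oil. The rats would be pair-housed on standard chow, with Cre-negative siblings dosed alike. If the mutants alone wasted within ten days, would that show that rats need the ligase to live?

I see two things arriving together: a lowered threshold for reacting to damage, and a delivery method that may do a little damage. Either could be bearable while the pair is not. Healthy siblings would show only that the method is bearable alone.

Here, stabilized p53 lowers the threshold and the abdominal injections supply the provocation, so any error would run toward overstating the need for the ligase.

In the corresponding mice, limited evidence shows that intraperitoneal dosing can injure the mutant gut severely, probably through local stress, while equal subcutaneous doses are tolerated and recombine comparably. For rats I can only suspect the same. I'll request a small, approved comparison of both routes at one rat-appropriate dose, with daily weights, gut histology and recombination measured. If route is responsible, the subcutaneous mutants should stay healthier despite equal switching.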